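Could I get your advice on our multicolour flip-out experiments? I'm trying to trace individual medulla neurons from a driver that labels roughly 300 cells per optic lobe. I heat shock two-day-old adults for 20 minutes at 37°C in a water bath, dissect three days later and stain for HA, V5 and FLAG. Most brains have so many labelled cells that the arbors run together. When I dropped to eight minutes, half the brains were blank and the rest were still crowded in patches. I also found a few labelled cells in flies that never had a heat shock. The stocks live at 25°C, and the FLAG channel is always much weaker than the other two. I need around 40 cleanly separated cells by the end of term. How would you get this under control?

My best bet is that you have two problems: leaky Flp during development at 25°C, and uneven heating during short shocks. An early flip labels a cluster of related cells, which could explain the patches, while eight minutes barely gets a vial to temperature.

1. Reduce the leak. Raise the crosses and keep the adults at 18°C, allowing nearly three weeks for development. Check that you have the destabilised hsFlp2::PEST, as in MCFO-1. Single-colour patches in unshocked flies point to early flips, whereas patches found only after shocking implicate the shock or regional driver expression.
2. Standardise the heating. Put about ten flies in an empty, thin-walled tube, submerge it beyond the plug, and return them to food immediately. Check the warm-up with a probe in a dummy tube.
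3. Titrate once. Compare 0, 8, 10, 12 and 15 minutes with about ten brains each, dissecting after five to seven days at 18°C. Aim for roughly three to ten cells per lobe, and accept some blanks as the price of sparseness.
4. Strengthen FLAG. Try rat anti-FLAG (clone L5) at about 1:200 for two nights at 4°C, with a fresh, cross-adsorbed secondary. Swap fluorophores between tags on a few brains: if the weakness follows the dye, the problem is detection. Until it is fixed, don't rely on FLAG to distinguish touching cells.

Set up the cool crosses now, and meanwhile screen about 20 unshocked brains from your existing flies. Their few labelled cells may be exactly what you need. If heat shock stays erratic, use an MCFO line with weak R57C10-driven Flp, where age sets the density, and order it now as insurance.

At one usable cell per two lobes, 40 cells takes about 40 brains, so plan on 60 to 80. Screen at 20x and save high-resolution imaging for isolated arbors. Go back through your crowded brains too, since uniquely coloured cells at patch edges are often traceable.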